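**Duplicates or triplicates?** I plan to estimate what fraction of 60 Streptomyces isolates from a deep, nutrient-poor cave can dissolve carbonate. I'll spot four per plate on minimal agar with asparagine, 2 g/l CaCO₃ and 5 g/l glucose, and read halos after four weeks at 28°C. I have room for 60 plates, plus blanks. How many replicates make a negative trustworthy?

**Best answer**

Every replicate would repeat the same well-fed condition. A trait that shows only under hardship will be missed consistently by an easy test, however often you run it. In animal cells, depleting the export protein SEC23A barely slows transport until cargo is plentiful, probably because a related protein copes with light loads.

Your easy condition is abundant sugar. The analogy only raises the question, but glucose is known to suppress clearing by cave Streptomyces on minimal agar. Nobody knows why, and on dilute nutrient agar it promotes clearing instead. You could miss more than half of your dissolvers with replicates that agree perfectly.

Spend the space on duplicates of two media. Use 30 plates of minimal CaCO₃ agar without added sugar as the primary screen, and 30 with 5 g/l glucose for strains that may need it. Score growth separately from halos. Report the fraction positive on each medium and on at least one, treating that last figure as a lower bound.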